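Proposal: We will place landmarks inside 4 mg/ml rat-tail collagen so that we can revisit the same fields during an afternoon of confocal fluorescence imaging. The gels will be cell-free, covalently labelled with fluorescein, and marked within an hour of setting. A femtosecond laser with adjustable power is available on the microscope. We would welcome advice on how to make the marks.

Review: Laser writing in so young a material gave me pause, because a solid that has just formed may not retain a space pushed into it. Channels cavitated in fresh collagen disappear along with their bubbles, probably for lack of strength, which is why those gels are aged for a day.

However, that trouble needs a cavity, and you only need contrast. Your dye is bound to the fibres, so you can darken it in place and leave no lumen to collapse. Use ordinary photobleaching on your present schedule. Scan a small cross beside each field, well below the cavitation threshold, and repeat until it shows clearly.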